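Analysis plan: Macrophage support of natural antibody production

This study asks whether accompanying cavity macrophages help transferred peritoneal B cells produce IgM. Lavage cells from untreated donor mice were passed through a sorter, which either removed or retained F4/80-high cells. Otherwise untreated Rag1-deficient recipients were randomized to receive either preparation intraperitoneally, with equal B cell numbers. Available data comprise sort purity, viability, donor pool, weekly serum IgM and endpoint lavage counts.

The standard analysis assigns any difference between depleted and intact groups to the cells removed, which is misleading when the depleting treatment also reaches other organs. Intraperitoneal clodronate liposomes do this even at 0.0625 mg. The cavity loses its macrophages without overt neutrophilia, while most Kupffer cells vanish within a day and the omentum appears partly affected. Replacement by TIM4-negative cells later disguises the liver loss.

In this study, removal took place in a sorter, and no animal received a depleting agent. Recipient liver and omental macrophages therefore start out alike in both arms. We will use the standard analysis, without additional tissue turnover measurements.

We will first verify macrophage removal and comparable B cell viability. Log serum IgM will then be modeled with preparation, week and their interaction as fixed effects, and donor pool and recipient as random effects. We will report the endpoint ratio between arms with its 95% confidence interval, with B cell recovery as a secondary outcome. A difference will be interpreted as the effect of including donor cavity macrophages.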